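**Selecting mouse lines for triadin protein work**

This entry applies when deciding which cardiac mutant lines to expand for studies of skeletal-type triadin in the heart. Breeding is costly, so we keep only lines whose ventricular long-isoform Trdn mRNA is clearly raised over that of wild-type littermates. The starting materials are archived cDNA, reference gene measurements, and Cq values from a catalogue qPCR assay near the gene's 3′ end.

Most people would rank the existing fold changes, but that risks discarding useful lines. The internal Trdn-as promoter also makes a sense RNA, whose unannotated first exon splices onto the distal exons and raises the apparent baseline.

1. Re-assay with a forward primer upstream of that promoter, around shared exon 8, because the internal sense RNA lacks this sequence.
2. Put the reverse primer across skeletal exons 9–10, to exclude cardiac and antisense transcripts.
3. Rank lines by the new reference-normalised fold changes, which escape that background.
4. Check protein size before expanding, because intermediate isoforms also amplify.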